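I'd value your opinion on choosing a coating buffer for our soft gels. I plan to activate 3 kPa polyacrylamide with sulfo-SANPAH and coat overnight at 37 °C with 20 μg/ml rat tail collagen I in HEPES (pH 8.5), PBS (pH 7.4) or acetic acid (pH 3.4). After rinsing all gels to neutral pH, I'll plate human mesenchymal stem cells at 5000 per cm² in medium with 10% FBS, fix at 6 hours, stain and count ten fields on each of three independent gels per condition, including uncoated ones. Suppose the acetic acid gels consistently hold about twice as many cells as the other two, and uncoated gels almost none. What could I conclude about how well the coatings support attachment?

Let's ask what, besides the coating, could double our count. Six hours is too short for appreciable division, and rinsing to neutral means the cells never meet the acid, so we are counting cells that attached and survived washing.

Could they be holding on to matrix they made themselves? They can secrete some fibronectin in that time, but they need a foothold before they can build on it. The nearly empty uncoated gels show that secretion and serum together cannot rescue bare polyacrylamide. To create a twofold difference, deposition would have to strongly favour one coating, and even then it would be a consequence of that coating.

We might also wonder about the chemistry, since sulfo-SANPAH couples to amines poorly at pH 3.4. However, acid keeps collagen dissolved and evenly distributed, whereas warm neutral or alkaline buffers encourage aggregation, so better attachment is plausible. Acid also slows hydrolysis of the reactive ester, so surviving groups could capture collagen or serum proteins after neutralisation. That could change why the surface works, but the attached cells would still be real. An activated gel incubated in acid without collagen would show any serum contribution.

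So we can conclude that coating is needed, and that the acetic acid procedure supports about twice the six-hour attachment of HEPES or PBS on these gels in 10% FBS. It is the sensible choice for this purpose, although the counts alone don't show that more collagen is bound or that it is covalently attached.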